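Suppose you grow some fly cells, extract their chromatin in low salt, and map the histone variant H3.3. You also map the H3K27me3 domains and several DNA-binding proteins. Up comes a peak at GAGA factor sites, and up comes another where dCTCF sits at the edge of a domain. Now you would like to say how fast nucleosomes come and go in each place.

You might answer "quickly" for both, since H3.3 generally follows turnover. But label newly synthesized histones, and you should expect a rise at the GAGA sites and a dip at the dCTCF edges. A genome-wide relationship can flip within one class of site. So plot each class separately, compare the peak position with its neighbors, and read the direction from the label, checking that missing nucleosomes don't explain it. Do test this yourselves, because the expectation comes from averages in just one cell line. If all you have is H3.3, claim only enrichment.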